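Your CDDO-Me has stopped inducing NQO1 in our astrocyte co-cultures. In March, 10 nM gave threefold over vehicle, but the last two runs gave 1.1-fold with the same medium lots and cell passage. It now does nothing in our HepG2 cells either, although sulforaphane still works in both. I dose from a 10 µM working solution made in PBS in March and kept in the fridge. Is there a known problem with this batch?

The likeliest cause is the working solution stored in PBS. CDDO-Me is poorly soluble in water and can precipitate, stick to the tube or degrade during storage. Failure in two cell types that still respond to sulforaphane fits that well. I can't confirm the batch history here, but your March result shows that it was active initially.

1. Discard the PBS solution. Make a 10 mM stock from powder in anhydrous DMSO, or use an original DMSO stock that has stayed frozen.
2. Dilute to 10 µM in DMSO and store single-use aliquots protected from light, ideally at −80 °C.
3. Dilute 1:1,000 into warm medium immediately before dosing and mix well. This gives 10 nM with 0.1% DMSO, which you should match in the vehicle wells.
4. Test 3, 10, 30 and 100 nM in HepG2 at your usual harvest time, alongside sulforaphane, to spare your co-cultures. If you have both powder and an older DMSO stock, compare them on this plate.

If induction returns at 10 nM, the PBS solution was responsible and you can carry on. If only the newly dissolved powder works, replace the older DMSO stock too. If that also fails while sulforaphane works, send us the lot number, storage details and results so we can investigate the batch and discuss replacement.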